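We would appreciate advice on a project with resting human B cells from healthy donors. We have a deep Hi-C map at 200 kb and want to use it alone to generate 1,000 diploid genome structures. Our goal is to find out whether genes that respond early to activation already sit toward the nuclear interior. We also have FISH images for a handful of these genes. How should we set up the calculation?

Your map averages cells with different chromosome neighbors, spreading interchromosomal signal over countless rare pairs that together anchor the chromosomes. Include those pairs down to a probability of about 0.002, separately from your intrachromosomal cutoff, even though that means only two structures per contact. Stopping at 0.01 or 0.008 can misplace genes despite well-satisfied restraints.

Add contacts in rounds, strongest first, alternating assignment to structures with coordinate optimization until each round converges. The recommended value comes from simulations without ligation noise, so keep your FISH out of the fit and use it to verify radial positions.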